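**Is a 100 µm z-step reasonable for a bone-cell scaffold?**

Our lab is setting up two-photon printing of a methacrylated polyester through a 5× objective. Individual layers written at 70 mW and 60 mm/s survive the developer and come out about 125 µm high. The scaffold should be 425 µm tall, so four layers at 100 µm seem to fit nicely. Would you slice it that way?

**Best answer**

I'd expect to need something nearer 20 µm, though that fivefold reduction is only a search guide with limited evidence behind it. Despite overlapping, your layers could emerge from the developer shrunken or misshapen, or wash off entirely. Write scaffold-height blocks at 5 µm and at 10–100 µm in tens, develop them normally, and measure them in side view. Pick the coarsest step that repeatedly yields intact blocks near 425 µm. If blocks fail, tighten the step first, since added power or slower writing is unlikely to restore them. Afterwards, raise the speed as far as survival allows.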